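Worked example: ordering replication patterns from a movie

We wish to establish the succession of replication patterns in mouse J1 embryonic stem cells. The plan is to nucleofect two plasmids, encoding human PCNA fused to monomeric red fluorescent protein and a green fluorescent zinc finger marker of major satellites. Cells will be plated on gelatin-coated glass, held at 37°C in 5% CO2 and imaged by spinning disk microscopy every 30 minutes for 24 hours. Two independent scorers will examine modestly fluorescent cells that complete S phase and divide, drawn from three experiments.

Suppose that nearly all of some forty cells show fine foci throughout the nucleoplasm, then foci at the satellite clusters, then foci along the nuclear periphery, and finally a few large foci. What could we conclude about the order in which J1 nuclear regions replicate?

What does a red focus actually report? PCNA accumulates where it is loaded onto DNA, chiefly at active replication forks, so I am watching where synthesis is concentrated. Because each cell is followed through to division, the order is observed directly.

PCNA also gathers at repair sites, and repeated illumination could cause damage. To mislead me, though, repair would have to mimic the same four-stage succession in nearly forty cells that still divide. That seems very unlikely.

Could the satellite stage be green signal leaking into the red channel? The zinc finger marks the clusters throughout interphase, so leakage would make them red throughout. If satellites had no distinct replication window, I would see constant or chance overlap. Instead, PCNA arrives at the clusters and then leaves for the periphery.

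I also wonder whether zinc finger binding could advance satellite replication, since mouse somatic cells are usually described as replicating these clusters after the periphery. It would have to shift megabases of DNA past another whole compartment, consistently, in modestly expressing cells. I would expect such an artefact to give mixed orders as expression varies, and stem cell chromatin need not follow the somatic schedule anyway.

I would conclude that these J1 cells replicate dispersed nucleoplasmic chromatin first, presumably euchromatin, then pericentromeric major satellites, then peripheral chromatin, and finally a few large domains. The bulk of the satellite DNA therefore replicates in an intermediate part of S phase, ahead of the periphery. These are predominant patterns that may overlap, with transitions resolved to about half an hour. The movie does not identify the sequences in the last large foci, for which I would need another marker or FISH.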